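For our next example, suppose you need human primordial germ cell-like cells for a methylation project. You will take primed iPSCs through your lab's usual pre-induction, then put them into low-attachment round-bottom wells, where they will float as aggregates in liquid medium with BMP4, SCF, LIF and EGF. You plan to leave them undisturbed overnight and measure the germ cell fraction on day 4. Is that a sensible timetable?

It is, and I want you to see why, because there is a setting in which leaving cells overnight should make you stop. That setting is attached primed cells differentiated under a Geltrex overlay, without added BMP4. There, 4% matrix given 2 hours after seeding yields germ cell-like cells by day 3. Give it the next day, and on day 5 you have mostly epiblast-like cysts or amniotic tissue without them. Timing is the probable, though unproven, explanation, and you would run both schedules together.

Now look at what is in our wells. The cells are floating, and the inducing signal comes from cytokines that you supply. No overlay goes on at any stage, so there is no matrix addition to bring forward. The starting cells and the goal are familiar, but the step we would worry about is absent.

So form the aggregates as you normally would, leave them in peace overnight, and on day 4 count the cells that express TFAP2C, NANOG and SOX17 together.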